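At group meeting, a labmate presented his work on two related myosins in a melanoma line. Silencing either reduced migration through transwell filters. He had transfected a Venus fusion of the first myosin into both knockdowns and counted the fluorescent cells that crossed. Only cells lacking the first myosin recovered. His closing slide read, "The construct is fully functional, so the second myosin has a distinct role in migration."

He should put the first myosin, untagged, into cells lacking the second before keeping that slide. His control shows only that the fusion is good enough for the first myosin's normal duties. Venus could still cost it activity or a binding contact needed to cover for the second, and using the same transwell assay does not remove that possibility.

The repeat needs silencing-resistant, untagged versions of both myosins, with free Venus made from the same vector. Each goes into both knockdowns, beside the existing fusion and an empty vector. He should compare migration with unrescued and unsilenced cells, and blot for myosin to see whether the doses match.

Recovery with the untagged first myosin would reverse his conclusion at that expression level. Continued failure would support it, provided that protein is well expressed and rescues its own loss, and the second myosin rescues too.

The two forms may well agree, as this error is only thinly documented. For now, the slide should read, "The fusion did not replace the second myosin, and the native protein remains to be tested."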